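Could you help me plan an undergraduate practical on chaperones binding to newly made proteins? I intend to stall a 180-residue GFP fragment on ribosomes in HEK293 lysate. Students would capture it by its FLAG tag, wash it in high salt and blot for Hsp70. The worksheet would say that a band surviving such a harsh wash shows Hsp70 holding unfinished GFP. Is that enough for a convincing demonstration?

The band alone cannot show that. Human ribosomes stalled on luciferase and washed this way keep around 0.2 Hsp70 per 60S irrespective of length, crosslinked to ribosomal protein eL24, which is perhaps uncovered when the 40S falls off.

Pilot short and long GFP chains beside identically washed chain-free 60S and intact 80S. Probe for Hsp70 and both subunits, compare Hsp70 per 60S, and have a facility map crosslinks. If levels match and contacts are only ribosomal, teach the band as likely background. Either way, give every student the chain-free lane.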